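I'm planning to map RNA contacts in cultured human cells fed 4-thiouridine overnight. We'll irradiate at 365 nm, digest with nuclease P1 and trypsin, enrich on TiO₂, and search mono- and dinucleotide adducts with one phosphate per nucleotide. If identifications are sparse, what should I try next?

Your tally depends on products matching a short list of expected shapes. Whenever detection is that specific, unanticipated forms drop out and the total reads low. PCR tests for papillomavirus integration have this weakness, since they notice only breaks within the stretch amplified. Your listed masses are that stretch, and crosslinks outside it could make a good preparation seem poor.

In yeast, the most common adduct from this procedure can be a single nucleotide with two phosphates, even though P1 leaves one. For human cells that is only a suspicion, but it is cheap to test. Search the same files with +385.9916 Da added, keep +306.0253 Da, and compare their match counts at a 1% false discovery rate. Then treat a parallel sample with lambda phosphatase. If the second phosphate is on the nucleotide, the new matches should survive while ordinary phosphopeptides decline.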